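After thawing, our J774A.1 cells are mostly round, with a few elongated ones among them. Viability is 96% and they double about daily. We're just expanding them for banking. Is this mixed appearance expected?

Yes, that's normal for J774A.1. They typically grow as mostly round cells with some spindle-shaped or spread ones, and the proportions shift with density and time since plating. With 96% viability and daily doubling, I'd go ahead and bank them.

Keep them in high-glucose DMEM with 10% FBS and split about 1:3 to 1:6 at 70 to 80% confluence. Harvest by gentle scraping, since trypsin detaches them poorly. Healthy cells often float, so spin those down and keep them too.

Freeze two or three passages after thawing, while they're still growing rapidly, at around 2 to 5 million cells per vial in complete medium with 5 to 10% DMSO. Cool at about 1°C per minute to -80°C and move them to liquid nitrogen the next day. Test for mycoplasma before banking, since it can alter macrophage responses without changing their appearance, and thaw one vial a week later to confirm recovery.

I'd only look further if most cells became large, flat and heavily vacuolated while growth slowed. That suggests activation or stress, often from overgrowth or endotoxin in the serum.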